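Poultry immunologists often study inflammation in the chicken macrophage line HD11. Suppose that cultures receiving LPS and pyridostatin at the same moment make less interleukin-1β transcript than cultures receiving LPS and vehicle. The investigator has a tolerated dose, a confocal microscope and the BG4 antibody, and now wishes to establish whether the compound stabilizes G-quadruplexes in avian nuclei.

Leave LPS out of the decisive comparison. Expose resting cells to pyridostatin or vehicle, keeping the transcript assay's dose and duration. Across three independent experiments, a treated-to-vehicle ratio of mean nuclear BG4 intensity that stays above one supports stabilization.

Staining only stimulated cultures risks a false negative, because simultaneous or earlier LPS can abolish the extra signal without abolishing cytokine suppression. Evidence for this is limited to one mouse line, so check chicken cells by piloting vehicle, ligand, LPS and the combination.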